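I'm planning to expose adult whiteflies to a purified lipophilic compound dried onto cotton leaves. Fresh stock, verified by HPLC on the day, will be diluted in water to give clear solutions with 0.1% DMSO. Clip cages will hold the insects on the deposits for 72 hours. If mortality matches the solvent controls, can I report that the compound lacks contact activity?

Many would suspect a spoiled stock, but your HPLC check answers that. The untested step is passage from a deposit into a protected body, and wherever that step is slow, a responsive material can look inert. Coarse cellulose, for instance, can partly survive an acid treatment that dissolves finer powders, probably because the acid works inward too slowly.

With wax on both leaf and whitefly, you might be reporting failed delivery as inactivity. You could claim only that this preparation didn't kill.

In citrus psyllids, a fully dissolved insecticide can leave an ineffective residue unless nonionic surfactant is present, probably to assist spreading and uptake. Whether whiteflies behave likewise needs checking. Before increasing the dose or replacing DMSO, add a matched series with 0.01% Tween-80 in every dilution and its control. Check that this vehicle kills fewer than 10%, and record intoxication and death separately each day. If activity appears only with Tween, keep it throughout and report the vehicle alongside the potency.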